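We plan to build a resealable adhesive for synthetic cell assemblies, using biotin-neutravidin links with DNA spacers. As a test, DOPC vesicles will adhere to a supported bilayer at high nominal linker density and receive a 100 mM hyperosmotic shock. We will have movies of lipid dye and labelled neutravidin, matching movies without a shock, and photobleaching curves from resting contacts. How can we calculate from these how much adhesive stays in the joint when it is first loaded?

Start with what a pixel records. With fluorescence proportional to linker amount, its intensity is I = B + g × b(t) × n. Here B is background, g is brightness per linker, b(t) is the unbleached fraction and n is the number of linkers in that pixel.

It is tempting to treat n as fixed if the resting contact recovers poorly, and to read any dimming as loss. However, recovery describes only passive mixing. Opening blisters move biotin-neutravidin linkers aside even when they appear immobile. With DNA spacers, expect large, widespread dark holes despite the high nominal density. A single pixel's n can thus fall to nearly zero with no adhesive lost, so we need a quantity that sideways movement leaves unchanged.

First, subtract B and sum over the adhered area, using the lipid movie to identify blisters. This gives S(t) = g × b(t) × N(t), where N is the number of linkers in the contact. Transfers between pixels cancel in this sum.

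Second, divide by the preshock value to remove g. Taking b(0) as one, S(t)/S(0) = b(t) × N(t)/N(0).

Third, calculate the same sum, U(t), for an unshocked contact imaged identically. Its linker count is steady, so U(t)/U(0) = b(t).

Fourth, divide the two ratios to obtain the retained fraction:

Q(t) = [S(t)/S(0)] / [U(t)/U(0)] = N(t)/N(0).

Mean brightness cannot replace the sum. If holes take up a fraction f of a fixed outline and every linker stays, the mean in the remaining contact rises by a factor of 1/(1 − f).

Evaluate Q while the blisters are first opening, since contacts with DNA spacers heal later. If Q drops below one, or blisters keep their linker signal, investigate breakage or anchor pull-out. If the holes are dark and Q stays near one, conclude that the adhesive has shifted and remains in the joint.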